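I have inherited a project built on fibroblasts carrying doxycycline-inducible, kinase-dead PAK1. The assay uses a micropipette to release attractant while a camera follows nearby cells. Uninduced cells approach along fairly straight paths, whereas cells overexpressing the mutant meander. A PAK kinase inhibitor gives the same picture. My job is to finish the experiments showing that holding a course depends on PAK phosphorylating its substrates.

Above all, I must repeat both treatments and their controls with and without PI3K inhibition, measuring how much persistence the gradient adds. Mutant and drug may agree because both leave inactive PAK piling up as a scaffold that overactivates PI3K.

Beforehand, I'll check phospho-AKT, cortactin rings and spreading, since other labs' findings conflict and PAK inhibitors reduce phospho-AKT in some cancer lines. My control cells must also still respond under PI3K inhibition alone. If persistence returns, it can run without PAK catalysis under those conditions. If it stays low despite verified suppression, our claim gains support.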